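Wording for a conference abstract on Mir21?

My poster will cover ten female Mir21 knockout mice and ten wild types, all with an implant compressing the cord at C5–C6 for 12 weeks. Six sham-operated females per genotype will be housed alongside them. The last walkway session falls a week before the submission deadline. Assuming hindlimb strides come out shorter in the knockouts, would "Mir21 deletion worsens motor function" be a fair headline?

No. Under those conditions, female knockouts take shorter strides while beating wild types on swim speed and rotating-rod time, a performance advantage of over half that your headline would miss. They are also more sensitive, though whether pain explains their steps is unsettled.

Use that last session to film swims at 25–30°C, timing continuous stretches without wall contact, and count paw withdrawals to a 0.4 g von Frey filament. Include both sham groups to expose any baseline gait difference, and match walking speeds when comparing strides. Give disagreeing walking and swimming results a sentence each.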